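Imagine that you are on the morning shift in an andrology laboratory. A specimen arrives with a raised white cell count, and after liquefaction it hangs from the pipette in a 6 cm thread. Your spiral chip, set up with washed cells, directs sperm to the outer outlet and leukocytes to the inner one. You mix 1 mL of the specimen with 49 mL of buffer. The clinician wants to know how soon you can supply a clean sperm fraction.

Allow time for four passes. You might expect so much buffer to make one enough, but with semen this thick, most of the leukocyte-sized particles can follow the sperm out on the first trip. And the sperm will be exactly where you expected them, so nothing looks wrong.

Why? We think gel-like material survives dilution and crowds the inner wall, pushing large particles away. That explanation is unconfirmed. What you must remember is that you spend a pass or two conditioning the fluid, and only then does the chip purify it.

Let us go through the work. You grade the thread first: low up to 2 cm, intermediate from 2 to 4, and high beyond 4. Ours is high, although intermediate specimens also interfere. Thin or washed ones should need no conditioning. You have already made the 50-fold dilution. In a test portion, you also add fluorescent beads, 10 µm for leukocytes and 6 µm for sperm.

Leave the pump at the rate you chose with washed cells. Collect the outer stream, throw away the inner, and send the collection through again. After each trip, count sperm and beads and look at the channel. You want to see the big beads back at the inner wall. Finish when you reach the required purity. If they never come back, use a greater dilution or wash first.

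To get total carryover, multiply the fractions of large beads retained in the individual passes, c1 × c2 × … × cn. Raising the first fraction to the fourth power would make you abandon a workable sample.

Your 50 mL will halve each time, finishing near 3 mL with perhaps four-fifths of the sperm. Make sure beforehand that the dead volume is smaller than that, especially with parallel chips.

Finally, the evidence is narrow and relies on beads, so validate your own chip with leukocytes. Assess motility and viability separately, since the chip selects for neither.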